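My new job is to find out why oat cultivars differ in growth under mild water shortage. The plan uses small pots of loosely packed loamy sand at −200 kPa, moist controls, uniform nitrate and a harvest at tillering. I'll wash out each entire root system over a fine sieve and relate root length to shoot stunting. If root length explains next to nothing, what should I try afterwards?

Unrepresentative root sampling is the obvious complaint, but I'll be taking the whole pot.

I am, however, seeking a trait to explain a stress whose identity I've assumed. When an intervention has a side effect that limits growth, traits suited to the intended effect may predict poorly, because the plants are being sorted by something else.

Root length concerns reaching water. Yet drying also makes soil harder to push through, and my oats may differ mostly in how their shoots react to that. Moving on to stomata or osmotic adjustment could waste another season on the same assumption.

For oats this is only a suspicion. But loose loamy sand can reach 1 MPa at this dryness, from 0.3 MPa wet, and amply watered wheat has shorter leaves and fewer tillers at 0.75 MPa.

So I'll probe the pots with a small penetrometer before harvest and save the root scans for diameters. Fatter roots in dry pots would suggest impedance. Next would come the same cultivars in sand columns standing in nutrient solution, under either 17 kg on a 14 cm disc or a foam dummy. If hardness is sorting them, proportional leaf shortening should rank them much as drying does.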